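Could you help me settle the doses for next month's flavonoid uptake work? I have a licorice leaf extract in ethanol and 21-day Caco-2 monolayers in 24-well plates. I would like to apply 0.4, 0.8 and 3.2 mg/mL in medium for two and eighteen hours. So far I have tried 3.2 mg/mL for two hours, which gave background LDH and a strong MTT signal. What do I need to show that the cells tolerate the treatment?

Your priority is measuring leakage at 0.4 and 0.8 mg/mL. An ethanolic extract can appear benign at a dose where it precipitates while injuring membranes at a quarter or an eighth of that dose. Here is my plan.

1. Run 0.05, 0.1, 0.2, 0.4, 0.8, 1.6 and 3.2 mg/mL together, reaching eightfold below your lowest working dose. If wells run short, sacrifice doses you won't use.

2. Prepare the dilutions in ethanol and add equal volumes to medium, so the solvent never varies. Include vehicle and full-lysis wells.

3. Read cell-free mixtures at 370 nm before and after brief, low-speed centrifugation. Percentage loss is 100 × (before − after) / before. If it climbs with dose, material is precipitating. Dosing with the supernatant won't fix this, because it restores nothing to solution.

4. Measure LDH at both two and eighteen hours. Overnight, damage may begin at severalfold lower doses.

5. Wash those monolayers and run MTT, but let leakage decide. Leaking cultures can still reduce MTT early on, perhaps because mitochondria decline later.

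6. For each time, plot 100 × (treated − vehicle) / (lysis − vehicle) against dose. Starting at the bottom, accept tested doses until one exceeds your limit, conventionally 10%. Reject that dose and everything above it, even if 3.2 looks clean. If 0.05 fails, extend downward.

7. Compare cell lysate with and without extract to see whether it suppresses the LDH assay. A pass clears no untested dose. Later, measure LDH in the uptake wells too, since leaky membranes can distort uptake.

The evidence for this reversal comes from one plant and one Caco-2 clone, with precipitation unproven as its cause and LDH inhibition not excluded. Your extract may behave monotonically, and this series will tell you.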